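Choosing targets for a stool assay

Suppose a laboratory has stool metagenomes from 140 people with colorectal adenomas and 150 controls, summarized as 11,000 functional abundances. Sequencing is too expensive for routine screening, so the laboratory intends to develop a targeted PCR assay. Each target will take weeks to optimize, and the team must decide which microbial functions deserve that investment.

An assay needs targets that would be chosen again from different patients. Requiring agreement across data splits tests this, but a single missed cutoff then eliminates a candidate. The ranking metric consequently matters a great deal. Although SHAP has an appealing theoretical basis, it can leave few or no unanimous targets where averaged Gini importance retains a usable set. Similar accuracy can conceal the difference.

1. Create ten train/test splits. In each training set, fit 20 random forests with separate seeds and held-out validation subsets.
2. Average the 20 normalized `feature_importances_` vectors. These measure sample-weighted decreases in the impurity 2p(1−p), where p is a node's case fraction.
3. Plot the averages from largest to smallest, join the endpoints, and find the point farthest below that line. Retain the features above this knee, however many there are.
4. Refit on the retained features for up to five rounds, recording the lists and median AUC each time.
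5. Tabulate, by round, the features chosen in ten splits, at least eight, and at least one.
6. Begin with the round having the highest median AUC, and examine earlier ones if few targets remain. With easily separated groups, a handful of features can maintain accuracy while other good targets are pruned.
7. Verify that the unanimous count plateaus as splits accumulate and that test AUC stays near that of the full model. Do not build an assay from a poor classifier.
8. Confirm the candidates in an independent cohort. Selection inflates validation AUC, and choosing a round by test AUC makes that optimistic too.

Experience differs among laboratories, so check the metric choice by running SHAP on the same splits and comparing how often features recur. Repeatable selection does not prove biological relevance. Gini also favors variables with many distinct values, so take care if you add categorical clinical predictors.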